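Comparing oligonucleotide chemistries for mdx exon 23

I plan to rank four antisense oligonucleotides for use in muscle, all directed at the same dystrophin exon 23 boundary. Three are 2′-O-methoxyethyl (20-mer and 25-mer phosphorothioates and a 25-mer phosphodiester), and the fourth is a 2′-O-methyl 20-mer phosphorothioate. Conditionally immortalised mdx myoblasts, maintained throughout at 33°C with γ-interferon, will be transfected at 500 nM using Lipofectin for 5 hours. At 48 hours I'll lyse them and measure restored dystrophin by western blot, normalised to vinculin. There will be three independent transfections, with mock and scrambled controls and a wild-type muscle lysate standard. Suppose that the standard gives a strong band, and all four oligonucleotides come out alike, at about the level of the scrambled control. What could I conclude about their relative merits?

An exon-skipping oligonucleotide can restore protein only from transcripts that the cell is already making. Full-length muscle dystrophin is expressed very weakly in proliferating myoblasts and rises as they differentiate into myotubes. In conditionally immortalised cells, 33°C and γ-interferon keep the temperature-sensitive large T antigen active, which maintains proliferation and suppresses differentiation.

Your cells therefore stay in a state where even efficient skipping would give little or no dystrophin detectable by western blot. Differences in uptake between myoblasts and myotubes might shift a ranking somewhat, but the lack of expression removes the signal for all four compounds. The strong wild-type muscle band shows that the antibody and transfer work, and vinculin shows that you loaded protein. Neither shows that these cultures could make dystrophin.

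You could conclude nothing about their relative merits, including that they are equivalent or inactive. An excellent oligonucleotide and a useless one would both resemble the scrambled control.

Repeat the comparison under differentiating conditions by withdrawing γ-interferon and moving the cells to 37–39°C in low-serum medium, such as 5% horse serum. Transfect as myotubes form, measure skipping by RT-PCR at 24–48 hours, and allow roughly four to seven days for protein to accumulate. Include wild-type cells cultured in parallel to confirm that your conditions support detectable dystrophin, and use several doses so that differences in potency can emerge.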